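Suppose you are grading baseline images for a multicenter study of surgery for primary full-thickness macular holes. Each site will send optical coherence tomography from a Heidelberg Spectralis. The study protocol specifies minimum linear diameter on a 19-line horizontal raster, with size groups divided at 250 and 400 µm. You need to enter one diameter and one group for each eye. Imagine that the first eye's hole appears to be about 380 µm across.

**Question 1. When would a horizontal reading of this size call for another scan?**

It would do so if you were sizing the hole with a free choice of method. On the Spectralis, 19-line horizontal rasters measure primary holes about 50 µm smaller on average than radial scans, and about one hole in five falls into a different size group as a result. The likely reason is that the lines miss the hole's center or its long axis. Ordinarily, you would center a radial scan on the hole, choose the section where it is widest and measure the narrowest gap there. A hole reading 380 µm horizontally could well exceed 400 µm that way.

**Question 2. Which fact settles the choice for this eye?**

The protocol specifies the horizontal raster. Its size groups are therefore defined by that measurement, and every site must supply the same quantity. Substituting a radial value would tend to make this eye look larger than similar eyes graded elsewhere. Nor could you justify the switch as more accurate, because radial sizing has not been shown to be closer to true size or to predict surgical outcome better. Adding 50 µm would also break the protocol, using a correction that has never been validated. The usual horizontal reading is the right one.

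**Question 3. How do you obtain and enter the value?**

First, confirm that the image was acquired with the specified 19-line pattern. Go through the lines crossing the hole and select the one on which it is widest. Using the display settings the protocol calls for, place the calipers across the narrowest gap in that section, parallel to the retinal pigment epithelium and clear of any operculum. Write down the unadjusted diameter together with the scan mode. If the calipers show 380 µm, enter "380 µm, 19-line horizontal raster" and assign the eye to the 250 to 400 µm group.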